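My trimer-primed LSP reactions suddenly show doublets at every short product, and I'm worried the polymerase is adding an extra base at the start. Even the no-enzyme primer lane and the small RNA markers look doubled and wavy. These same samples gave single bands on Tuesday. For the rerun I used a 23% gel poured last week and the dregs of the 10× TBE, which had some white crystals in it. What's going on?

This is almost certainly a gel or buffer problem, since the polymerase can't double your markers or the no-enzyme primer.

The TBE is my first suspect, because precipitation changes its composition, leaving the running buffer mismatched with the gel. The week-old gel comes next, as it may have dried, pulled away from the plates or crystallized urea. Urea left in the wells also distorts short RNAs.

Make fresh TBE and use it for both a new 23% gel and the tanks. Pre-run for 30 to 45 minutes to about 45 to 50 °C, flush the wells just before loading, and load 2 to 4 µL of the same samples, reheated.

If the doublets persist, run fresh primer and markers in new loading buffer, and check for leaks or uneven heating.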